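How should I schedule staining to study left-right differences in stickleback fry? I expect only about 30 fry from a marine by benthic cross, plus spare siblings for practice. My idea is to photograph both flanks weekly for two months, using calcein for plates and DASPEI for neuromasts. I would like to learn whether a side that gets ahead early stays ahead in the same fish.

Best answer: A neuromast enters your count only if it takes up enough dye to be seen, so a labelling failure on one flank looks like asymmetry. That matters because DASPEI labelling becomes unreliable when developing sticklebacks are stained repeatedly. This rests on informal observation, and not every lab gets the same result.

The usual starting design gives each fish DASPEI once, across a range of sizes, and follows plates in another cohort. However, that cannot reveal whether an individual's neuromast asymmetry persists. Since you need individual histories, test first.

Stain some spare siblings weekly for the full two months with 0.025% DASPEI in embryo medium for 15 minutes. At every session, compare their counts and brightness with stage-matched siblings getting their first dose, keeping handling, anaesthesia and imaging identical.

If both groups decline, investigate stage, handling and the dye. If both label well and agree throughout, go ahead with your plan. If only the restained fish decline, follow individual plate asymmetry with weekly calcein alone, and measure neuromast asymmetry in separate fish stained once.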